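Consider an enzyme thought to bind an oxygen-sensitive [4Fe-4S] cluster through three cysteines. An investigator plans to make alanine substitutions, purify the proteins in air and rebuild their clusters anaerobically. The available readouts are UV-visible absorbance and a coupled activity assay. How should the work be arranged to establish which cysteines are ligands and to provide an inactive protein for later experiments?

The design follows from what each reading measures.

1. **Fresh spectra report the cluster that survives purification.** A410 follows iron-sulfur absorbance and A280 mainly follows protein, so calculate R = (variant A410/A280) / (wild-type A410/A280). Air depletes even wild type, so purify identically, match exposure and read immediately at 100 μM. In Thermotoga maritima LarE, replacing one ligand gives an R of about one-half. This reveals a defect without proving ligation.

2. **Reconstitution changes what is being measured.** Incubate the proteins anoxically in parallel with DTT, excess iron and a sulfur source, then desalt and rescan. Single LarE variants now absorb almost like wild type. The procedure probably fills poorly occupied sites, although nonspecific iron-sulfur material could also contribute. Looking only at this stage could make you dismiss a real ligand, so you need both spectra.

3. **Neither spectrum establishes inactivity.** Reconstituted LarE single variants give about two-thirds of the wild-type assay signal. In another enzyme, retained activity is a risk to test. Keep each reconstituted variant anoxic and assay it, with a no-enzyme blank, before calling it a control.

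4. **Signal need not be proportional to activity.** The coupled LarE assay is nonlinear in enzyme amount. Run a wild-type dilution series and find how much wild type matches each variant's signal.

5. **A complete loss settles the choice of control.** If a reconstituted single variant has no peak and only background activity, while parallel wild type has its cluster and works, use it under those conditions.

6. **A site that tolerates one loss must be tested with more.** If clear activity remains, make all three pairwise doubles and the triple, and look for progressive loss before excluding any residue. LarE doubles are greatly impaired, and its triple is almost inactive.

7. **The triple then becomes the candidate control.** Check its folding, since an unfolded protein would also be inactive. Reconstitute it to measure the absorbance that arises without the three cysteines. If it folds and assays near background, adopt it as the negative control.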